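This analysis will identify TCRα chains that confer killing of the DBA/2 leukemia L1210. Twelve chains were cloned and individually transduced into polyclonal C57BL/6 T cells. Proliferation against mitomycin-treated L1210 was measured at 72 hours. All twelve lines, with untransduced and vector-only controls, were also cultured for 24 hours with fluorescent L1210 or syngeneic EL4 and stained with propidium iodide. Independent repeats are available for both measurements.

Killers can be lost when proliferation against tumor determines which chains reach a killing assay, and parallel screening on MHC-matched splenocytes helps recover them. Here, killing was measured for every chain, so no such filter exists and the standard analysis applies.

We will divide dead fluorescent targets by total fluorescent targets and compare lines by ANOVA with Tukey's correction. Chains will qualify if they kill L1210 significantly more than both controls while sparing EL4. Proliferation will be reported descriptively and will not affect selection.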